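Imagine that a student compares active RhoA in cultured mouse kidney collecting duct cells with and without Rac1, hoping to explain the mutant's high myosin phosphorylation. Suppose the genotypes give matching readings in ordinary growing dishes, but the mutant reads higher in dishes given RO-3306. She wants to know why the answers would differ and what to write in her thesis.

**1. Is this the expected pattern, and what drives the increase?**

Yes. These mutants show normal RhoA activity when asynchronous or arrested at G1/S, and elevated activity when held in G2 with RO-3306. In the G2-arrested cells, both the extra RhoA activity and the extra myosin phosphorylation require the activator GEF-H1, and its knockdown eliminates them.

**2. Why do the growing dishes show nothing?**

That remains unsettled. G2 cells are a minority, so the others could swamp their signal. Alternatively, the arrest could generate the gap by stopping mutants closer to prophase, when RhoA normally becomes more active. Either way, growing dishes alone cannot exclude RhoA.

**3. What should she do and write?**

She should compare genotypes within asynchronous, G1/S (2 mM thymidine for 18 hours twice, 9 hours apart) and G2 cultures (2 µM RO-3306 for 20 hours, lysed immediately). After confirming equal G2 enrichment and no excess phospho-histone H3 in the mutant, she should write that RhoA activity is elevated after RO-3306 arrest.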